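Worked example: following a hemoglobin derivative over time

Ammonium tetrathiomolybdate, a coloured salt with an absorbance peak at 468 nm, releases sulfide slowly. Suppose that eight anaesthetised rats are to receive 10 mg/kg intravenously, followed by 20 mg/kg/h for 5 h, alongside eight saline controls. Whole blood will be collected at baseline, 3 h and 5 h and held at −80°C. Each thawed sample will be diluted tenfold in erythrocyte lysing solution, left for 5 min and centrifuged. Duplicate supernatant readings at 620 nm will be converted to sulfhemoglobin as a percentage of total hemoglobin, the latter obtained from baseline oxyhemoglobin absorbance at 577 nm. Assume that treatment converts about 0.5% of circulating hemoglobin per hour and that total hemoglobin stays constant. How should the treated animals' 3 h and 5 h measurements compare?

Your signal begins when sulfide modifies the heme ring inside red cells. That change is effectively irreversible in circulation, and rat red cells survive for weeks, so the product accumulates over five hours. Sulfide that is oxidised or exhaled is already allowed for in your assumed conversion rate. Storage at −80°C should largely preserve the pigment, and thawing plus lysis releases it. Centrifugation removes membranes while sulfhemoglobin stays in solution with the other hemoglobin. Losing it to the pellet would require substantial selective precipitation, which is unlikely at this modest degree of modification.

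The drug also reaches the supernatant, so its colour could add to the reading. By 5 h you will have given 110 mg/kg, or about 0.4 mmol/kg. As a rough estimate, even 1 mM remaining in blood would give an absorbance near 1.2 at 468 nm after dilution, against about 0.5 at 620 nm from the expected sulfhemoglobin. The drug would need to retain over a tenth of its peak absorbance at 620 nm to rival the rise between your time points, and its tail there is much weaker. Your 577 nm denominator comes from drug-free baseline blood and remains valid because total hemoglobin is constant.

Other hemoglobin species also reach the cuvette. Oxyhemoglobin gives a small background at 620 nm, as does any methemoglobin formed during handling. This offset matters for the ratio, but your baseline and saline samples measure it. Methemoglobin absorbs several times less strongly there, so it would have to differ by several percentage points between samples to obscure the trend.

You should therefore see a higher value at 5 h: about 2.5% above baseline, compared with 1.5% at 3 h. That is a rise of one percentage point, or roughly 1.7-fold after baseline subtraction, while controls stay near baseline.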